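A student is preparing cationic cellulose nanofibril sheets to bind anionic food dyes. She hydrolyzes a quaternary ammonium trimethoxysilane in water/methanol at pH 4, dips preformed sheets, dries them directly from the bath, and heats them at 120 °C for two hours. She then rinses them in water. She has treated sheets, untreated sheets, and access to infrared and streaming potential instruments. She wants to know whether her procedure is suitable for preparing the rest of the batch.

**Question 1. Under what circumstances can an acidic bath leave cellulose with almost none of this silane?**

The risk arises when cellulose is washed before it has been dried and cured. A pH of 4 stabilizes silanols, so they probably remain largely uncondensed and leave with the wash liquid. Later heating cannot fix what has already gone. For loose fibrils handled in that order, about 24 hours near pH 8 gives wash-resistant charge, although it also produces some aggregates.

**Question 2. Does the student have that reason to change her bath?**

She does not, because her sheets are dried and heated before their first rinse. Evaporation leaves the silane on the cellulose, and the oven drives condensation while it is still there. Her rinse therefore meets a cured coating. The customary pH 4 is a sensible choice and keeps the bath usable during dipping. Raising it would encourage silane particles to form, in an effort to prevent a loss that her sequence already avoids.

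**Question 3. How should she proceed, and what should she confirm?**

She should keep her procedure and apply the ordinary checks for a new coating.

1. She hydrolyzes fresh silane at pH 4 and wets each sheet evenly.
2. She dries the sheets without rinsing and cures them at 120 °C for two hours.
3. She washes them with water, washes a test piece with ethanol as well, and gives an untreated piece the same washes.
4. She compares infrared spectra of the dried pieces, looking for added alkyl absorption, near 2850 and 1467 cm⁻¹ for a long-chain silane.
5. She determines zeta potential by streaming potential, using the same electrolyte and pH for both pieces. The treated piece should be positive and the control negative.

Passing these checks shows that a cationic coating remains. It does not distinguish covalent grafting from deposited polysiloxane.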